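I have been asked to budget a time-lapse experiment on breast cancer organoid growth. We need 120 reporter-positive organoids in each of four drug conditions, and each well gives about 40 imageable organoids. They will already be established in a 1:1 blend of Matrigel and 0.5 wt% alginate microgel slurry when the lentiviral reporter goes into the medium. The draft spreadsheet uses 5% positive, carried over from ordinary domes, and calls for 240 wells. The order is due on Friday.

Everything in this order depends on the positive fraction, and that number came from the wrong material. Set Matrigel allows almost no transduction, whereas this blend should let nearly nine in ten organoids become positive. I cannot infer a barrier from the Matrigel filling the gaps or from bulk alginate pore sizes.

Wells equal labeled organoids needed divided by the product of imageable organoids per well and positive fraction. Using 0.8, I get 120 / (40 × 0.8) = 3.75. That means four wells per condition and 16 overall for each run, instead of 240.

The evidence covers only one organoid type and one reporter, so I will also budget a small pilot of dose and exposure time, with pure Matrigel, suspension-transduced and vector-free controls. I will seed consistently near the surface, score after a few days across depths, and replace 0.8 with my own value.

I will also count labeled cells within organoids. Partial labeling may suffice for tracking, but if the growth measurement needs every cell fluorescent, we should transduce in suspension and select before embedding.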